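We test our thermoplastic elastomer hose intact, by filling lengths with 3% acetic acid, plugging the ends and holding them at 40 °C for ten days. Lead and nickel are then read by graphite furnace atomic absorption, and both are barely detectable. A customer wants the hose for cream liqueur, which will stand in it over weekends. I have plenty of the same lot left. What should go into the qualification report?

The report needs results from 50% ethanol as well. An elastomer that looks clean in acid can shed enough lead or nickel into ethanol to fail outright. This depends on the formulation and the liquid, so filling the hose and using a furnace do not avoid it.

Fill fresh replicate lengths, some with each liquid, and record wetted area and volume. Keep the full ten days at 40 °C, since lead in ethanol may be unmeasurable after one day and excessive by the tenth. Incubate blanks of both liquids with your plug material.

Evaporate the ethanol from the acidified extracts, restore their volume, and check spike recovery on the furnace. Establish a quantification limit for each liquid.

Then tabulate both results for every element and compare the larger with the limit. Keep the acid column, because some formulations lose more lead there. Repeat close calls, and check any failure that would cost the order in the liqueur itself, as agreement with real foods is uncertain. Meanwhile, list dairy and alcoholic service as untested.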